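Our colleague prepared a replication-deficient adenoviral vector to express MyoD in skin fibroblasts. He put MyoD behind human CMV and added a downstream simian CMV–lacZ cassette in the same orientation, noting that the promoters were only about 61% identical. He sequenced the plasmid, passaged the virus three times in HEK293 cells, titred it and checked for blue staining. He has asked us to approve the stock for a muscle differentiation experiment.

Approval should wait, because none of these checks shows that the virus still contains MyoD. The low overall identity offers little reassurance. These promoters can recombine during virus growth, probably through short conserved segments, leaving a single hybrid promoter attached to lacZ. That virus would grow and stain blue, and three passages can be enough for it to take over almost completely.

He should extract DNA from this purified stock and choose a digest that cuts out MyoD separately. With the plasmid in the next lane, he should look for a MyoD band that is weak against the backbone bands, and for the predicted deletion fragment. He should then obtain MyoD/backbone ratios by qPCR and divide the virus value by the plasmid value. At most, that fraction of his stock is intact.

We recommend starting a replacement with EF1α in place of simian CMV and with distinct polyadenylation signals, even if staining becomes weaker. Experience with either pairing is limited, so we cannot predict his exact loss, and the new stock will need the same checks.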